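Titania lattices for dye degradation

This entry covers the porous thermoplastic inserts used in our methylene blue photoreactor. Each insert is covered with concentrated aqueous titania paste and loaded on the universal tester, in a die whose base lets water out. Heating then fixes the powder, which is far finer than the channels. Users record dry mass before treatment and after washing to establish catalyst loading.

1. Choose a force below the insert's yield point to preserve its channels.
2. Start at 100–200 mm/min and maintain that rate until the force is reached. Creeping down at 1–5 mm/min can leave channels almost bare at identical load, probably because the paste dewaters before entering.
3. Rehearse on a spare, correcting overshoot with an earlier trigger so that the stroke stays fast.
4. Plot mass gain against speed, holding force and heating constant, and adopt a speed on the plateau. The starting range rests on early evidence from a different ceramic.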